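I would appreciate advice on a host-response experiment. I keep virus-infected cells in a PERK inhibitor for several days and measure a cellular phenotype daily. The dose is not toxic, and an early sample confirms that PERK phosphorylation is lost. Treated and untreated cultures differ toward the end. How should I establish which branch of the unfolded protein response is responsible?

Read the sensors themselves on every day that you read the phenotype. People often assume IRE1α will hold steady or compensate, but it can fall late. GSK2606414 in Zika-infected A549 cells partly lowers its phosphorylation on days two and three, though not on day one. Whether this extends to your system needs measuring.

Prepare daily mock and infected lysates, with and without inhibitor, alongside similarly treated tunicamycin controls. Probe PERK, phospho-IRE1α, total IRE1α and a loading control. Check ATF6 cleavage before excluding that branch. Trust ATF4 or spliced XBP1 only while infected vehicle samples show them, because sensor phosphorylation can outlast both.

Express IRE1α as R, the phosphorylated signal divided by total. Daily percent inhibition equals 100 × (1 − R with inhibitor / R with vehicle). Compare log ratios by paired test across three or more independent experiments, remembering that a shrinking total inflates R.

Wherever IRE1α changes, titrate and follow both sensors. There may be no selective concentration, in which case you should report both effects and see whether depleting PERK reproduces the phenotype.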